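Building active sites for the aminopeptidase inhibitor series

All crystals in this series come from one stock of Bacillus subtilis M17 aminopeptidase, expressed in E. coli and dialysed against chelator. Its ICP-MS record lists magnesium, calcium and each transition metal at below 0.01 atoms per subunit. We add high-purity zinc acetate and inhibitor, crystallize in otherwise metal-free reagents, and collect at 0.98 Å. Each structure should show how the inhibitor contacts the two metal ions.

Model these ions as zinc. Fluorescence and measurements across the zinc edge are needed when a preparation might still contain host manganese, which can withstand chelation and pass for zinc in refinement. Elemental analysis shows that this stock was empty before zinc was added, so the normal procedure applies.

1. Locate both ions in a model-phased anomalous difference map, because it distinguishes metals from the inhibitor's light atoms.
2. Refine them with zinc scattering factors before adding the inhibitor, so that ligand atoms are not pulled into metal density.
3. Build the inhibitor and restrain Zn–O bonds loosely to 2.0–2.1 Å. Tight restraints could hide real differences between compounds.
4. Compare metal and ligand B-factors, and refine each site's occupancy if they disagree. Chelating compounds can draw zinc out of either position.
5. Check that the difference map is flat before measuring contacts, since leftover density may signal a second binding pose.
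6. Cite the stock's analysis in the deposition, because it supports the assignment for this batch only.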